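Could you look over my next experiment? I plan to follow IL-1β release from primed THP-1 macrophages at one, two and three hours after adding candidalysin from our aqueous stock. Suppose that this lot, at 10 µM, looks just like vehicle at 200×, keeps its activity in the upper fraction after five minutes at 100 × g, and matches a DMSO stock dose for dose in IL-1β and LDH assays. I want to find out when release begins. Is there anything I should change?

You can keep the stock you have. Water becomes a problem when it leaves candidalysin as microparticles. In THP-1 cells, such a preparation is roughly a tenth as cytotoxic as one made in DMSO, and its IL-1β response requires NLRP3, whereas the response to 1 µM DMSO-prepared peptide does not.

That behaviour varies from lab to lab, which is why each lot should be checked. The observations you describe are that check. Nothing is visible, the activity doesn't sediment, and DMSO adds no potency. Whatever makes this lot behave so well, changing solvent would fix nothing.

Choose a dose from your existing curve that gives clear IL-1β release without overwhelming lysis. Set up separate wells for each time point in serum-free medium, each with a matching water control. Measure IL-1β and LDH in the same supernatants, and take the onset as lying between the last sample at baseline and the first above it. Repeat the inspection when you buy a new lot, and run this time course with your aqueous stock.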